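Comparative neutralisation is meant to identify which virus infected an animal, by finding the reference strain that its serum blocks best. Sheep carrying a relative of classical swine fever virus can block genotype 2 well but genotype 1 poorly, possibly through surface differences. Panels omitting genotype 2 tend to misdiagnose border disease.

Protein blots can also assign the wrong identity. A mixture of antibodies against HIV's gp41 subunit can miss the probable precursor containing it, which is then taken for a variant of another subunit. Nobody knows why. The cases share a pattern: failure to react is read as proof of being something else.

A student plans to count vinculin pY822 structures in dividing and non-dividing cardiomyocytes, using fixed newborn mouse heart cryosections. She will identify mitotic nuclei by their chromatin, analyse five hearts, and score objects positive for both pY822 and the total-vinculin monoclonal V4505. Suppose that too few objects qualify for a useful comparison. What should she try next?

Her scoring rule makes a single reagent the judge of identity. Under such a rule, a variant that binds poorly is reassigned, however abundant it is. V4505 stands where the incomplete virus panel and the gp41 mixture stood, and the mistaken label is "background". She might conclude that phosphorylation is rare at an age when it is plentiful.

Broadening the panel helps with sheep sera, but adding the monoclonal V9131 will not help her. In developing mouse heart, pY822 occurs chiefly as cytoplasmic puncta invisible to both vinculin antibodies. A conformational change may hide their binding sites.

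She should drop the double-positive requirement. Using alpha-actinin to identify cardiomyocytes, she should image their interiors at high magnification in single confocal planes, threshold against negative controls, and compare background-subtracted phospho-intensity over whole cells. To establish identity, she should confirm that the puncta are lost in newborn Y822F hearts, which lack the phosphorylatable tyrosine. If these are unavailable, phosphatase treatment and a second phospho-antibody provide weaker support.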